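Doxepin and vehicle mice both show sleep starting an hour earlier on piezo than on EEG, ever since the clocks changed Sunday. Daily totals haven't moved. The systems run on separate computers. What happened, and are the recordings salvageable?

Almost certainly, one computer applied the daylight saving change and the other didn't, or one acquisition program kept counting from its original start time. The recordings should be fully salvageable. An exact hour in both groups with unchanged totals points to timestamps rather than doxepin.

Compare both computers' clocks and time zone settings with your phone, and note them before changing anything. If the clocks went forward, the piezo system probably stayed on the old time. If they went back, the EEG system probably did. If both computers now agree, look at the file headers and export settings, especially for recordings that ran through Sunday.

To confirm, find an event visible on both systems, such as dosing or a cage change. It should line up before Sunday and differ by 60 minutes afterwards. For mice recorded on both at once, you can also cross-correlate the sleep traces in one-minute bins, which will reveal any smaller clock drift as well.

Leave the raw files untouched and apply the correction in your analysis, converting both systems to hours since actual lights on. Check the changeover night for a skipped or duplicated hour of timestamps, and use elapsed time there, since that calendar day had 23 or 25 hours. Then recalculate hourly profiles, light/dark totals and sleep latency after dosing.

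Check the room's light timer and your dosing log too. If the lights shifted, the mice had a real one-hour phase shift, so flag Sunday and the next two or three days and see whether excluding them matters. If the lights stayed put but dosing followed the wall clock, doxepin was given at a different circadian time, which you should account for. Once the current recordings end, put both computers and the lights on fixed standard time.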